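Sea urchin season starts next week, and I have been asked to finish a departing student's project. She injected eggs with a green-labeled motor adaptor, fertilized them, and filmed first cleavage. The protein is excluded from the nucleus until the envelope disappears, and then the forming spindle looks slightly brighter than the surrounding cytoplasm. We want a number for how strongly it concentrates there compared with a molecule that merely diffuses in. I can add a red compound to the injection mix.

Whatever I add has to be shown to behave passively. Dextran is the customary choice, but in C. elegans embryos it concentrates in the spindle region after envelope breakdown, with little difference in timing between sizes. Polyethylene glycol (PEG) does not. If dextran does likewise here, dividing by it could hide our weak signal.

That evidence is narrow, and urchins have a more fully open mitosis, so I cannot assume either polymer behaves the same way. I'll start with nonreactive rhodamine-PEG alone, trying 20–40 kDa, and put dextran and free GFP into separate eggs. I want a tracer that the intact nucleus excludes and whose spindle-to-cytoplasm ratio then settles near one. GFP checks only the final level. If PEG clearly overshoots, I'll change dye or polymer before fiddling with size.

With a tracer that passes, I'll coinject the adaptor, mask centrosomes, and calculate spindle over concurrent cytoplasm in each channel. After the tracer plateaus, I'll divide the adaptor's ratio by the tracer's and report both corrected and uncorrected values. Exceeding one would indicate enrichment without proving specific binding.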